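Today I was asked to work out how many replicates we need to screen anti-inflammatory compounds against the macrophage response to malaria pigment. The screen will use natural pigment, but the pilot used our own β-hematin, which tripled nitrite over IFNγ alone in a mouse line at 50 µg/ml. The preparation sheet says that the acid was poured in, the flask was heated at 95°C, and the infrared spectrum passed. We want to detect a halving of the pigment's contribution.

I can't size the screen from this pilot. That preparation favors clumped nanocrystals, which stimulate more per microgram. Parasite-sized crystals might only double nitrite, halving my window and roughly quadrupling the replicates at equal noise. Yet natural pigment can beat acid-precipitated material, on limited evidence without size measurements, so I can't assume the pilot is optimistic either.

I'll check for uniform 0.8–1.0 µm crystals by SEM and sharp diffraction peaks, remaking with slow, stirred acidification and 70°C annealing if necessary. Then I'll run validated crystals beside natural pigment at equal heme and calculate replicates from the natural response.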